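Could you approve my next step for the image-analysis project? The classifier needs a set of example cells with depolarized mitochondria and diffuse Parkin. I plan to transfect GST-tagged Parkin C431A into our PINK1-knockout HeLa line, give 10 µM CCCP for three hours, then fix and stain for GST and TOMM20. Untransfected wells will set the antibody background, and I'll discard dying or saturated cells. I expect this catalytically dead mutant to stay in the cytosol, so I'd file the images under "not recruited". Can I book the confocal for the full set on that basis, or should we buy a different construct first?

What would have to happen for this Parkin to reach mitochondria? Normally PINK1 builds up after depolarization and phosphorylates ubiquitin on the outer membrane. Parkin binds that phosphoubiquitin, then adds more ubiquitin, which draws in more Parkin. Your cells lack PINK1, so the first signal is missing. C431A lacks the catalytic cysteine, so the amplification is missing too.

Could the GST tag change that? GST dimerizes, and bulky tags can loosen Parkin's autoinhibition. Dimerization might strengthen weak binding to phosphoubiquitin, but there should be almost none to bind. An opened enzyme without its catalytic cysteine still cannot build chains. Could native Parkin help it along? HeLa cells have little or none, and that would also need PINK1.

Is three hours long enough for some slow accumulation? Ordinary recruitment is obvious within about an hour and depends on strong feedback. Tripling the time should not make up for losing both the trigger and the feedback. A large expressed pool with almost no docking sites should stay overwhelmingly cytosolic.

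Will the mitochondria really be depolarized? I expect so. CCCP at 10 µM is a standard dose for HeLa, acts within minutes, and does not need PINK1. TOMM20 should also remain a good marker, since Parkin cannot drive its removal here. The mitochondria will probably fragment, which suits the class you want.

Could aggregates or staining artefacts mimic recruitment? Very high expression can produce puncta, but discarding saturated and dying cells should remove most of those. Your untransfected wells cover antibody background.

I am confident that you will get diffuse Parkin in cells with depolarized mitochondria, so "not recruited" is the right label. Book the confocal for the full set. You do not need a different construct.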